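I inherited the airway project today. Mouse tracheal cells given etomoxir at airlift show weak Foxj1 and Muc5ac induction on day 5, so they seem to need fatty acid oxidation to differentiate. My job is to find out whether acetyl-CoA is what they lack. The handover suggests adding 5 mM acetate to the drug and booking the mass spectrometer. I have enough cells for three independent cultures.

Before anything else, I need to see whether cells differentiate in acetate alone. At 5 mM, acetate or citrate can stop airway differentiation even with the pH corrected. Feedback might explain it, since malonyl-CoA made from acetyl-CoA inhibits CPT1, etomoxir's own target. I could therefore raise acetyl-CoA, see no rescue, and wrongly drop the idea. The evidence is thin, but checking is cheap, so the spectrometer can wait.

Each culture gets vehicle (V), etomoxir (I), acetate (S) and both (B), matched for pH and sodium, plus a day 0 sample to show induction. Using mean log expression, my rescued fraction is (B − I)/(V − I). I'll first calculate (S − I)/(V − I), roughly the best a perfect bypass could manage. If that is near zero, I'll record the rescue as uninformative and titrate down. Only after repeating it at a harmless dose, if one exists, will I pay to confirm replenishment.

I also want a test that leaves oxidation intact. From airlift, separate wells will get 2 mM benzenetricarboxylate against the citrate carrier SLC25A1 or 60 µM SB204990 against ATP citrate lyase. Both doses are unvalidated starting points. I'll count mature cells around day 10.

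Restricting this route can reduce ciliation, but labs get different answers, so I must check ours. ACSS2 can compensate using acetate, which means I need evidence of depletion, such as lower histone acetylation. I won't believe a null until I've also tried knocking down either target or inhibiting the lyase with BMS-303141.

Poor differentiation in healthy cells would fit a cytosolic shortage. Normal differentiation despite depletion would argue against one. Neither tells me about the mitochondrial pool.

If I can't reproduce the defect, I'll look at protein glycosylation, which blocking oxidation can lower while ATP holds steady. N-acetylglucosamine can restore glycosylation in differentiated cultures, but I can't assume it restores differentiation.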